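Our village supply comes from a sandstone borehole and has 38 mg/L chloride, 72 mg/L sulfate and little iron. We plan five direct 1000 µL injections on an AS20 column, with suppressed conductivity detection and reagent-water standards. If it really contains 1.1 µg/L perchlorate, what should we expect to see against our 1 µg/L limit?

Your sample contains a lot that your calibrants don't, and such extras can mask a target. An algal sugar polymer, for instance, can escape enzymatic detection until purified, possibly because neighbouring polymers inhibit the enzymes. In your water, common anions create a broad peak that makes perchlorate difficult to integrate, so you risk a false pass.

You could see five closely agreeing values around 0.6–0.8 µg/L. Losses of 30–50% can occur at this level, rising with injection size and falling concentration. Other labs have had mixed results, so check a similar perchlorate-free water spiked at 1 µg/L, using both 500 and 1000 µL. If recovery is below 85%, divide your reading by the corresponding fraction recovered. Report anything then above the limit as a probable exceedance, pending mass spectrometry.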